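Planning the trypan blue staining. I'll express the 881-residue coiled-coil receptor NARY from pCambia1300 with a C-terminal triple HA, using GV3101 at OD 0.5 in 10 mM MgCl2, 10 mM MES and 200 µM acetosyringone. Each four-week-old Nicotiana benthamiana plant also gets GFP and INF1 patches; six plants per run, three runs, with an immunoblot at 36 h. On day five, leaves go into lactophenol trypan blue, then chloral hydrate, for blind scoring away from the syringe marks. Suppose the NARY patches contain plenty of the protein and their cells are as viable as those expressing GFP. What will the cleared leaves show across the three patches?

Let's work from what holds the dye. After lactophenol staining and chloral hydrate clearing, dead cells remain dark blue, while tissue that was healthy at harvest loses most of its colour. The amount of receptor protein has no direct effect on that. INF1 triggers hypersensitive death in Nicotiana benthamiana, and five days is ample time for it to develop.

We might worry that infiltration itself kills enough cells to blur the comparison. GV3101 at OD 0.5 in this buffer usually causes little more than mild yellowing, and we are scoring away from the syringe wounds. Background would have to approach confluent death to obscure INF1, and the GFP patch shows us its actual level.

We might also wonder whether the C-terminal HA tag impairs NARY. That could affect what we infer about the native receptor, since a blot establishes accumulation without proving function. It cannot change the staining prediction, because we have already supposed that these cells are alive.

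So we should see a strongly blue INF1 patch, possibly collapsed and papery, while the NARY and GFP patches both clear to pale or nearly colourless tissue and score alike. Both may show blue syringe marks, some vein staining and occasional specks. Together with the blot, that tells us tagged NARY accumulates without causing detectable cell death under these conditions.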